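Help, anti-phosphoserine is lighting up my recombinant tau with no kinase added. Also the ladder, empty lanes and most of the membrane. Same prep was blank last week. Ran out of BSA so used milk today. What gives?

It's almost certainly the milk. Casein is rich in phosphoserine, so you've coated the membrane with your antibody's target. Signal in the empty lanes points to the blocker, and gives you no reason to suspect your tau prep.

Run a fresh blot, since stripping rarely clears this well. Borrow some BSA, block with 3 to 5% in TBS with 0.1% Tween 20 for an hour, and dilute both antibodies in BSA too. Fish gelatin or a protein-free blocker also works, but check that any commercial blocker is free of casein. Discard any diluted primary that touched the milk, and wash the trays.

Load untreated tau beside a kinase-treated sample if you have one, so that a blank lane means something. If the whole membrane still lights up, probe a strip with secondary alone. A dark strip points to too much secondary or contaminated buffer, while a clean one means you should dilute the primary further.

If only the untreated tau band persists, load less, around 100 to 200 ng, and treat an aliquot with lambda phosphatase. Signal that survives while your positive control disappears is nonspecific binding.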